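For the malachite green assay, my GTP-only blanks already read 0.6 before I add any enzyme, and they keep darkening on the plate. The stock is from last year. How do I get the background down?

Start with fresh GTP, because last year's stock has probably accumulated free phosphate. The continued darkening suggests a second problem, which is GTP hydrolysing in the acidic molybdate reagent. Just 2% breakdown of 1 mM GTP gives 20 µM phosphate, enough to explain your blank.

Buy high-purity GTP, ideally as a neutralised 100 mM solution, and store single-use aliquots at −80 °C. If you use powder, adjust the solution to about pH 7.5, bearing in mind that pH electrodes can carry over phosphate from calibration buffers. Use the lowest concentration your experiment allows, often 50 to 200 µM. If you need millimolar GTP, dilute the samples before detection.

To stop the drift, add sodium citrate one to two minutes after the colour reagent, typically 34% w/v at about a tenth of the total volume. It ties up free molybdate, so phosphate released afterwards gives little colour. Keep the timing identical across wells and read at 620 to 650 nm after 20 to 30 minutes. If your kit includes a stabiliser, use that instead.

Before using any enzyme, run water, buffer alone, and buffer with old or new GTP, reading every five minutes for half an hour. High water points to the reagent, water or plate, while high buffer means a contaminated component. If only the old GTP starts high, the stock is your culprit. Use disposable plastic throughout, since washed glassware can carry phosphate from detergent. Aim for a steady blank below about 0.2.

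In the assay itself, subtract a time-matched blank for each GTP concentration, make the phosphate standards in assay buffer, and check that the enzyme isn't stored in PBS. If the background still swamps your signal, switch to the MESG and purine nucleoside phosphorylase assay at 360 nm. It still needs clean GTP, but runs near neutral pH and avoids acid hydrolysis.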